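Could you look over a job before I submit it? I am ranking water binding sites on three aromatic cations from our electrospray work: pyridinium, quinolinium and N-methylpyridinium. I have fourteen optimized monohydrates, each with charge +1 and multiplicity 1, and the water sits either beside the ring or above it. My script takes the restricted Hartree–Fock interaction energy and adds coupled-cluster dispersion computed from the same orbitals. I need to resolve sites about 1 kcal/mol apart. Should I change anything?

Keep your restricted reference. The choice of reference in this scheme, HFLD, needs thought when there are unpaired electrons, as in aromatic radical cations. There, only dispersion needs a restricted determinant, and the Hartree–Fock term is best taken from unrestricted Hartree–Fock (UHF), whatever MP2 suggests, unless spin contamination proves strong.

Your complexes have multiplicity 1, and they separate into ordinary closed-shell cations and water. There are no unpaired electrons, so restricted Hartree–Fock (RHF) is the appropriate reference for both terms. I would proceed like this.

1. Define the cation and the water as the two fragments. Run RHF on each complex, and on each fragment at its geometry in the complex with the full complex basis. This supplies the counterpoise correction.

2. Compute the HFLD dispersion energy from the RHF orbitals, and form ΔE_int = E_RHF(complex) − E_RHF(cation) − E_RHF(water) + E_disp.

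3. Use TightPNO with TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) will do for a first screen, but it may blur gaps as small as yours.

4. Do not extrapolate the pair natural orbital space, because HFLD does not converge smoothly with it. Confirm that virtual orbital localization succeeded, particularly for quinolinium in the larger basis, since diffuse functions can disrupt it in delocalized systems.

5. Check a representative hydrate against canonical or DLPNO-CCSD(T). As you are ranking sites, checking one with water beside the ring and one with water above it is worthwhile.

6. Run a local energy decomposition of the DLPNO-CCSD(T) interaction energy. HFLD assumes that the omitted nondispersive correlation and triples contributions roughly cancel, so switch to the full method if the nondispersive term is large.

If those checks pass, rank the sites with the energies your script produces.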